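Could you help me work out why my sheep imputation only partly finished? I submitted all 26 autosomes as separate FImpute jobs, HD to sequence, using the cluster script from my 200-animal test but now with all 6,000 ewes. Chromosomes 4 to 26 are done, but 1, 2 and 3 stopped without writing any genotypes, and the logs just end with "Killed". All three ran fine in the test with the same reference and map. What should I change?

Those jobs almost certainly exceeded the memory requested in your test script. Sheep chromosomes 1 to 3 are each roughly twice as long as chromosome 4, so they would hit the limit first with 6,000 ewes.

1. Confirm the cause. On Slurm, run `sacct -j JOBID --format=JobID,State,ReqMem,MaxRSS,Elapsed,Timelimit`. OUT_OF_MEMORY, or MaxRSS near the request, points to memory, while TIMEOUT means you need more wall time.

2. Size the new request from the completed chromosome 4 job, since the killed jobs never reached their peak. Chromosome 1 is about 2.3 times as long, so ask for three times chromosome 4's peak memory and run time.

3. Resubmit only those three into fresh output folders, using a high-memory queue if needed. Check whether your request is per CPU or per job.

4. If no node is large enough, split each chromosome into two or three pieces no longer than chromosome 4, with about 5 Mb of overlap, and join them at the overlap midpoints. Batching the ewes against the full reference also works, but keep families together.

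Chromosomes 4 to 26 don't need rerunning. Just check that each output has all 6,000 ewes and the expected variant count before merging.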